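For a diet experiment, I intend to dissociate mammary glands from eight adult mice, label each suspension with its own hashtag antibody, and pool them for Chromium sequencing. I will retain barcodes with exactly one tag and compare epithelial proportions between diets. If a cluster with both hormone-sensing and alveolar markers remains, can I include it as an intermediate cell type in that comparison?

Screen it for doublets first. Hashtags expose pairs drawn from different mice, but two cells from one mouse carry the same tag. In droplet sequencing of this tissue, some intermediate-looking clusters show doublet signatures far in excess of loading expectations. The likely source is neighbors that stay stuck together, and those would pass your filter.

Split the data by mouse and recluster. Look for unusually high transcript and gene counts, and run cell-cycle scoring and a marker search. Leave the cluster in if it has singlet-level counts or distinctive genes such as Mki67.

Next, locate the DoubletFinder calls, starting from the working values of 20% expected and pN = 0.25, with pK set per sample. Average the two parental mean normalized profiles and test the cluster against that mixture, as well as against each parent. A mixture correlation reaching 0.99 is a usable criterion alongside the other evidence.

Exclude it as putative doublets only if it is high in counts, without its own markers, enriched for calls and matched to the mixture. Make a second pass on the combined mice at 10%, and then compare your diets.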